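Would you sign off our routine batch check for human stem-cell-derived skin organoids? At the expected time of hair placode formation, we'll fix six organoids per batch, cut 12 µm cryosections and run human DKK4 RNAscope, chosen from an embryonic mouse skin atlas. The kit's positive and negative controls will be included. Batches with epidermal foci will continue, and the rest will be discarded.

Your decision hangs on a single gene selected in a different species and a different growth environment. Either change can alter a gene's expression while leaving the structure it supposedly marks intact, and kit controls won't reveal that.

DKK4 is sensitive to both. It is strong in mouse placodes but, on current limited evidence, undetectable by staining in uncultured human fetal ones, despite their other WNT targets being expressed. The cause hasn't been identified. Culturing that skin brings up a little signal, and WNT stimulation much more. You might therefore discard good batches, or pass others on expression induced by the medium. Those findings don't extend to organoids, so I can only suspect a problem, and an RT-PCR band wouldn't resolve it.

Before discarding anything, stain a pilot series for EDAR and SHH, with DKK4 on the same or adjacent sections. Be prepared for placodes without DKK4. As a probe control, obtain sections of human fetal skin cultured for about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2, plus vehicle-treated skin. If the stimulated sections are blank, sort out the probe or stimulation first. If they stain, retain DKK4 only if it reliably coincides with the organoids' placodes. Otherwise, release batches on EDAR and SHH.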